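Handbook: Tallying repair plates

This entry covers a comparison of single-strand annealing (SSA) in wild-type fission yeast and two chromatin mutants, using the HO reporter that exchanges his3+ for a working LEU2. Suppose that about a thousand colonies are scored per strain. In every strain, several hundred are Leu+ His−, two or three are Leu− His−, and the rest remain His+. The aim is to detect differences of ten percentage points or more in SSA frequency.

A hurried tally might label the Leu− His− colonies as end joining without evidence, but here that would barely affect the answer. The serious error arises when such colonies are plentiful. In fft3Δ with this reporter, most or all of them carry the SSA product, and misfiling them suggests a pathway switch. With three per thousand, reassigning every one would add only 0.3 percentage points.

1. Count Leu+ His− colonies as SSA and divide by all colonies scored. The double negatives are too scarce to alter this estimate meaningfully.

2. List the double negatives as unassigned, because growth alone does not identify their junctions. Sequencing them could not change this comparison.

3. Correct for background using uninduced cultures, so that recombinants present beforehand are not credited to the induced break.

4. Compare strains across independent cultures to capture variation, and give survival separately because it measures something different.

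Use the plate counts as the SSA result and proceed without sequencing.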